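At a hundred million bacteria per milliliter, germ-free mosquito larvae can develop as well on certain metabolic mutants as on normal bacteria. So large an inoculum probably arrives carrying the nutrients that the missing pathway would help to make. A useful pathway looks dispensable until you lower the dose.

Now take legumes, often fed a little nitrate because it still allows root nodules to form. That small amount can already repress transcripts for the nodule's oxygen carrier, so a nitrate treatment seems weaker than it is. Both comparisons shrink when the background provides what we meant to vary.

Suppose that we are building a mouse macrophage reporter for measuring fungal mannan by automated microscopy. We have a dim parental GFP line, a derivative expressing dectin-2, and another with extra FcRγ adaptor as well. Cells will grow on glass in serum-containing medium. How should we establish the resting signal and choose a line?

Notice that this detector lives among things resembling its target. That can switch on a control before we add anything. Dectin-2 binds mammalian high-mannose glycans, so the culture offers its own equivalent of the background nitrate, and extra adaptor may make that weak input visible. We would overestimate ligand-independent activity and undervalue mannan.

In a monocytic reporter, self-recognition is the likely reason for such a baseline. In our macrophages it is a suspicion to test. We cannot omit glycans as we would nitrate, so we compete with them. Give cells 25 mM mannose, 25 mM nonbinding galactose or ordinary medium for two days, because GFP lingers, then image after a 16-hour mock stimulation. If we are right, only mannose should dim them, and it should spare dectin-1 responses.

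As for choosing, sensitization can raise brightness and lower EC50 while costing information. Record single cells at ten doses from zero to saturation, and take the line whose fluorescence best identifies the dose.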